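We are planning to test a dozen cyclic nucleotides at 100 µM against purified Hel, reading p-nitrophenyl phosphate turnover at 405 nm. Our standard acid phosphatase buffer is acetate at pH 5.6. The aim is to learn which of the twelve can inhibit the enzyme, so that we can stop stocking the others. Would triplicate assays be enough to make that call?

Triplicates in acid would just repeat the same blind spot. One cyclic nucleotide, cAMP, accelerates Hel at pH 5.6 yet inhibits it at pH 8.

Run your triplicates in both acetate at pH 5.6 and Tris at pH 8. Quench timed samples with NaOH, subtract enzyme-free blanks, and express each rate relative to a nucleotide-free control in the same buffer. Give slow reactions longer. Continue stocking anything that consistently inhibits in either condition, and verify it at the pH and in the buffer of your eventual experiment.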